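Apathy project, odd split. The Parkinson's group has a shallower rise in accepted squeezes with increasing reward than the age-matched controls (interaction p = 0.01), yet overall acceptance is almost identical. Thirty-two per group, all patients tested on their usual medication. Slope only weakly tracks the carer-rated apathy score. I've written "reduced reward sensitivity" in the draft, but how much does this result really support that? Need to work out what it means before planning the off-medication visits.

It supports "a weaker effect of reward on choice", so I'll write that for now. With equal overall acceptance, the curves presumably cross, with patients accepting more poor offers and fewer good ones. Noisier choices would do that too.

- I'll check the effort slope first, if effort varied. Similar flattening suggests general inconsistency, while a preserved slope favours something specific to reward.
- Individual curves will show whether a few near-random or accept-everything participants drive it, and I'll confirm that the model includes random reward slopes. Those may not absorb people who accept everything. They aren't always commoner among patients, so I'll count them by group and report the fit with and without them.
- The weak apathy correlation is inconclusive with 32 patients, so I can't claim a link.

The off-medication visits are still worthwhile. I'll counterbalance fresh on and off sessions, recalibrate grip each time, add catch trials, and prespecify the medication by reward interaction.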